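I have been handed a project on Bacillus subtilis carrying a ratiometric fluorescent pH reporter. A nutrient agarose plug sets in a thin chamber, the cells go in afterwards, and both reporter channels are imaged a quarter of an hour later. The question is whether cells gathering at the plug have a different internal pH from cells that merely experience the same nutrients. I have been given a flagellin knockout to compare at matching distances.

First I need to ask whether the knockout will be there at all. Filling may leave stagnant, cell-free liquid against the gel. Using t = w²/(2D) with D around 0.2 µm²/s, even 50 µm would take a non-swimmer nearly two hours, whereas swimmers would cross in seconds. My software would still return a ratio for that empty strip, and I could mistake background for a pH difference.

So I need a motile strain lacking the relevant receptor, carrying the same reporter, as my comparison near the nutrient. I also want wild type around a buffer plug.

I will trace the actual gel edge, count cells in 10 µm strips, and note where knockout density climbs to half its plateau. I will discard sparsely occupied strips before calculating any ratio, then compare the swimming strains at equal distances and times.

The gap was described in E. coli and its cause is unproven, so I will check whether my knockout and cell-sized beads both leave one immediately around buffer agarose.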